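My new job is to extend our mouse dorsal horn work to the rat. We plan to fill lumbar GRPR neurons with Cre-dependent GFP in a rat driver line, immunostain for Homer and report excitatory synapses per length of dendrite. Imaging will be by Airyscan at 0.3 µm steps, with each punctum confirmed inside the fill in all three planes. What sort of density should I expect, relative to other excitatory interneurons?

The familiar danger in crowded neuropil is crediting a cell with its neighbours' puncta, but the three-plane rule should keep that small.

I'm less comfortable about carrying a marker into a population where I haven't validated it. A stain's good record in a tissue comes from the cell types that people have examined, and another type may show only some of its synapses with it.

If that applies here, I'll get a low density and be tempted to say that rat GRPR cells receive little excitation. I have grounds for suspicion, since in mice Homer is weak or nearly undetectable at many synapses on these neurons, despite strong surrounding puncta and ordinary Homer1 mRNA levels. With no known mechanism, I can't tell whether rats share the trait, or predict a number.

I'll start by inspecting the filled spines themselves. If they consistently hold clear Homer puncta, the stain is reasonable. If many look empty, I'll co-inject Cre-dependent PSD95-tagRFP with the fill. The mouse recipe is about 5 × 10⁹ genome copies of the tag vector and 2.6 × 10⁸ of the GFP vector per 300 nl, with 18 days' survival, and it will need piloting in rats. On dendrites expressing both, I'll score how many tagged puncta face glutamatergic boutons yet lack Homer. If that share is substantial, my densities will come from tagRFP.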